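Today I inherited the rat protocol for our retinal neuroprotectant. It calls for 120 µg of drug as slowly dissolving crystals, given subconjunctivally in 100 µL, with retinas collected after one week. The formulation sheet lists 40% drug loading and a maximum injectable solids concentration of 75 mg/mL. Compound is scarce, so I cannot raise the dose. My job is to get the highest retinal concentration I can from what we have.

The volume is the first thing I should change. A broad bleb touches more sclera, but it may also lose more drug to conjunctival blood and lymph. A concentrated deposit could give me severalfold higher retinal levels from the same material.

My lower bound is dose divided by the product of loading and maximum solids concentration: 120/(0.40 × 75) = 4 µL. I will expel test doses into vials and assay them, since settling or dead space could spoil such a small injection. If delivery is reproducible, I will inject that volume posteriorly and note any reflux.

Support for this effect is narrow and its cause is unconfirmed, so I will retain a 100 µL arm differing only in saline. Using n ≈ 1 + 16(s/ln R)², a guessed natural-log standard deviation s of 0.9 and a fold difference R of 3 require 12 rats per arm for 80% power at two-sided 5% significance. The quantification limit must suit the dilute arm. Early and late injection-site assays should help me distinguish immediate loss from faster clearance.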